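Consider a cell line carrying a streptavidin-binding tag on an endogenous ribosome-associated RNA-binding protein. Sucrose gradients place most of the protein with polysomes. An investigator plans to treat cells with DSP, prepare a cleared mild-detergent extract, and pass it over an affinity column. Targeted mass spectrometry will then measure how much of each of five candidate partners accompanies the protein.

Let S be soluble bait and P be pelleted bait. The column receives only the fraction S/(S + P), which equals 1/(1 + R), where R = P/S. Linking large assemblies together should raise R and starve the column. Therefore, measure R for bait and a known partner on reducing blots, and choose the highest dose leaving both near their untreated values. FMRP fragments can require about 100-fold less DSP than standard, beyond a few halvings. Extension to this bait is plausible but untested, so begin near 10 µM for 30 minutes at room temperature and scan 0.5–100 µM.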